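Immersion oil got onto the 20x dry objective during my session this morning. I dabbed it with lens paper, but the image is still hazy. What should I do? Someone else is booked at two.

There's probably still an oil film, which dry paper only smears. It usually comes off in five minutes with solvent.

Moisten fresh lens paper with the facility's approved cleaner, typically lens fluid or pure isopropanol. Wipe once, lightly, spiralling from the centre outwards, and repeat three or four times with fresh paper. Use a lint-free optical swab if the lens is recessed. Avoid acetone, and don't drip solvent on it.

Test with a clean slide, since this morning's could oil it again, and check any correction collar is still set correctly, usually 0.17 mm.

Tell the facility manager now. If haze remains after two rounds, stop, as oil may have seeped inside and need servicing. Ask about a spare 20x and warn the two o'clock user.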